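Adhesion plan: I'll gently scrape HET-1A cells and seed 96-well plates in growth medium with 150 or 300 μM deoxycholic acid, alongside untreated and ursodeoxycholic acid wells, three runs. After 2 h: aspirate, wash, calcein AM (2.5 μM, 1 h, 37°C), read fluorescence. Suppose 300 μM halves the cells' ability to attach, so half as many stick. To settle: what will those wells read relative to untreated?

The signal comes from cells that attach, survive the wash and convert calcein AM into trapped fluorescent calcein. Unattached cells leave during aspiration and washing, as does nearly all the deoxycholic acid, so loading occurs under essentially the same conditions in every well.

Deoxycholic acid could injure attached cells so that they retain less dye. However, 300 µM is well below its millimolar micellar range, exposure lasts only two hours, and early apoptotic cells generally still load calcein. Pulling the reading from 50% to 40% would require a fifth of the attached cells to go dark, which is unlikely, especially as badly injured cells tend to wash away. Scraping damage is shared by all groups.

Dye hydrolysed outside the cells could push the ratio upwards, but a background equal to 10% of the untreated cell signal would only move it to about 55%. Loading in serum-free buffer and subtracting a blank makes this minor.

The 300 µM wells should therefore read about half the untreated fluorescence after background subtraction, because half as many cells remain and each is about equally bright.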